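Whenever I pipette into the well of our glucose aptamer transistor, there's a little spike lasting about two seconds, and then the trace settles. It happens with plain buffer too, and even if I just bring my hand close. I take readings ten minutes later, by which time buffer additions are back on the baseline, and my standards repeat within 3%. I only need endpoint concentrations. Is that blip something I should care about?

No, you can ignore it for endpoint measurements. It lasts two seconds, you read ten minutes later, buffer additions return to baseline and your standards repeat within 3%. Those are the checks I would have asked for.

Since your hand alone triggers it, the blip is almost certainly capacitive pickup. You and the plastic pipette carry some static charge, which briefly nudges the gate potential as you approach, and the transistor amplifies that. Disturbing the liquid may add a little, but neither effect says anything about glucose binding.

Carry on with the same protocol, keeping your hands away during the reading itself and the tip clear of the gate electrode and channel when you pipette. I would take each endpoint as the average of the last 20 to 30 seconds, or the median if people often walk past, so that a stray spike can't become your result. The blip even makes a handy timestamp for each addition.

If you ever want a cleaner trace for a figure, touch a grounded point before pipetting or wear an antistatic wrist strap. A grounded metal box with a small pipetting hole does better still, but you don't need one for these measurements.

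I'd only revisit it if buffer additions began leaving a lasting step or your repeatability worsened. In that case, look first for a bubble or loose connection at the gate or reference electrode.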